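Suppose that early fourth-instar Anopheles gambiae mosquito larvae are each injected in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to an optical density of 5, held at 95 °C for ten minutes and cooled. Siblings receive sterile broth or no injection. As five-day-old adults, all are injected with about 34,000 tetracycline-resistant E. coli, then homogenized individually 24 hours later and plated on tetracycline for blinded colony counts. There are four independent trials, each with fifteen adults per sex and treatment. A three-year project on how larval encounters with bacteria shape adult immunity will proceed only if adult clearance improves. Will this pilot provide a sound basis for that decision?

Ten minutes at 95 °C kills E. coli, so the larvae will receive a single dose of dead cells. At roughly 800 million cells per mL per optical density unit, 69 nL contains about 280,000 of them. Peptidoglycan survives this heating and stimulates insect immunity, so an initial response is likely and the dose is not a concern.

The difficulty is how long that stimulus lasts. Hemocytes engulf dead bacteria and amidases degrade their peptidoglycan, with nothing to replace it. About eight days, including metamorphosis, separate injection from challenge. Living bacteria can multiply, keep shedding cell wall fragments and persist in the body cavity into adulthood. If stronger adult clearance depends on that continued stimulation, or on the damage caused by infection, killed cells could leave no measurable effect even though live encounters matter greatly. Killed bacteria can prime some insects, so success is possible, but failure would speak to a much narrower question than the project asks.

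Carryover into the colony counts is not a problem, because dead cells form no colonies and tetracycline suppresses most resident flora. Wounding and broth components could affect immunity themselves, but the broth and uninjected groups account for that. Counts will vary widely between mosquitoes, yet 120 adults per treatment across four trials, scored blind, should reveal a substantial and consistent difference. More replication would not compensate for a stimulus that had already faded.

The pilot is therefore a sound basis for proceeding if positive, but an unsafe basis for cancelling if negative. A misleading negative is far from certain, though plausible enough to matter with three years at stake. A group of larvae should be added that receives live, tetracycline-sensitive laboratory E. coli at a dose most survive, with the decision resting chiefly on that group. Some of its adults should also be plated unchallenged, with and without tetracycline, to show whether larval bacteria persist and confirm that they stay out of the challenge counts.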